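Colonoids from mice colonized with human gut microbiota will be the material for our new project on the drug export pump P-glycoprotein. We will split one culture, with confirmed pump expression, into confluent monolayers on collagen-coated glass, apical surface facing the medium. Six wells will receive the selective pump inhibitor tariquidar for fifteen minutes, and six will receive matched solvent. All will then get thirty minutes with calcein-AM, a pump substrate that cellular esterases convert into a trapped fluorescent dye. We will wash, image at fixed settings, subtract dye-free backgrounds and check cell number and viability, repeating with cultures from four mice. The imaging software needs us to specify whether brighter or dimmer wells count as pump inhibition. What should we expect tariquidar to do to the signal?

Calcein-AM enters cells through the membrane, where P-glycoprotein can intercept it and send it back out. Whatever escapes the pump is cleaved into charged, fluorescent calcein and retained. Blocking the pump should therefore leave more substrate for the esterases and more dye inside the cells.

That logic is simplest in suspended cells or flat tumour lines, whereas a colonic monolayer is polarised. P-glycoprotein sits on the apical membrane, so access would matter in closed colonoids with the pump facing an inner lumen. Here the apical surface faces the medium, and both dye and inhibitor reach it directly. Mucus might slow their arrival, but wells split from one culture should have similar coverage, and slower loading would reduce the contrast without reversing it.

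Colonic cells also carry other exporters. Multidrug resistance-associated proteins can remove calcein, and tariquidar can inhibit the breast cancer resistance protein at higher concentrations. The former should operate in both groups and lower both signals, while blocking an additional exporter would not make cells dimmer. Neither gives me a reason to change the expected direction.

The human microbiota could have altered pump abundance in the mice, and that influence might fade in culture. Expression has been confirmed in the culture being used, however, and each comparison is between wells from the same source. Differences among the four mice should mainly affect the size of the response.

Dimming could occur if treatment killed or detached cells, since calcein retention needs intact membranes and active esterases. Such damage is unlikely over forty-five minutes at ordinary inhibitory doses, and the cell number and viability checks would reveal it. Matched solvent, washing and fixed imaging settings cover the routine optical differences.

Set the software to count brighter wells as pump inhibition, and run the experiment as described. I am very confident that tariquidar should raise intracellular fluorescence relative to solvent, though the size of the increase will depend on how active the pump is.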